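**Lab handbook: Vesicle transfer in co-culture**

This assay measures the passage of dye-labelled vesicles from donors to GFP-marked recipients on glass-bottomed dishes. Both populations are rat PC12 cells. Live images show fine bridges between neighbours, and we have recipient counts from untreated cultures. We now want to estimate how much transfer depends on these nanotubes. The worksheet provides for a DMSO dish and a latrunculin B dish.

Latrunculin is a misleading control in Dictyostelium, where latrunculin B multiplies nanotubes and 50 µM cytochalasin D is used to remove them. These cultures are mammalian PC12 cells, whose nanotubes depend on F-actin and are suppressed by latrunculin B. Follow the worksheet as written.

1. **Wash the labelled donors thoroughly.** Free dye could otherwise stain recipients directly and be mistaken for transferred vesicles.
2. **Plate both dishes at the same density and donor-to-recipient ratio.** Transfer depends on how many neighbours are within reach. Include a recipient-only dish to set the fluorescence threshold.
3. **Once cells attach, add latrunculin B at the working concentration for this line.** Give the comparison dish an equal amount of DMSO so that solvent effects cancel.
4. **Incubate both dishes for the same period at 37 °C.** Leave the drug in place, because actin recovers after washout.
5. **Acquire live z-stacks from at least ten fields per dish.** Fixation damages fine bridges, and a single plane misses those suspended above the glass.
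6. **Calculate 100 × tubes / total cells.** This routine count confirms that the drug stock is active. Check that treated cells remain attached and viable, since dying donors release labelled debris.
7. **Score the percentage of recipients containing donor vesicles.** Use one threshold throughout, and check that the spots are inside the cells, because surface debris inflates the count.
8. **Subtract the latrunculin percentage from the DMSO percentage.** Repeat with three independent cultures and report the mean difference and its spread, since cells sharing a dish are not independent replicates.
9. **Report the result as latrunculin-sensitive transfer.** Actin also contributes to uptake and movement, so support the nanotube interpretation with time-lapse images of vesicles moving between cells.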